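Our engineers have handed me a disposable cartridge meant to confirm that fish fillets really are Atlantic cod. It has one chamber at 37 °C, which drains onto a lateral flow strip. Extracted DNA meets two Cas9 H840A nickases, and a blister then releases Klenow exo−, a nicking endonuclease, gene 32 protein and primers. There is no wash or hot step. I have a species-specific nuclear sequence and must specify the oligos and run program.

Nothing in this cartridge removes Cas9, so I should design as I would for a tube. Bound Cas9 appears to stop the polymerase coming from the other site. Each initial strand will be missing the opposite flap sequence, and the returning primer can attach only through its 3′ overhang beyond the R-loop. Scoring its entire target match would credit about 16 bases that have no partner. With gene 32 protein loosening what remains, real cod could give a blank strip.

My plan has six steps.

1. I'll pick guides on opposite strands, PAMs pointing out, separated by 100–250 bp.
2. I'll give each primer a 5′ tail with the nicking site, followed by bases pairing with flap positions 16 through 1, counting from the PAM-distal end. Their Tm is forgiving.
3. I'll carry on along that strand past position 1 until the added stretch, scored separately by the nearest-neighbor method, melts above 50 °C. This is the step that decides whether growth becomes exponential. It should take 15–25 bases, making roughly 30–40 target-binding bases in all.
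4. On paper, I'll cut each initial strand off at the near boundary of the other protospacer and verify that its partner primer still clears the threshold.
5. I'll program 15 minutes with loaded Cas9, then the blister release and 90 minutes of amplification. Final concentrations will be 50 nM per primer and 8 µM gene 32 protein, up from 2 µM because genomic DNA has long single-stranded regions.
6. I'll aim capture and reporter peptide nucleic acid probes at the product's center so that primer dimers don't make a line. A cartridge lacking Cas9 should show no test line.

The stalling explanation is indirect and the threshold comes from experience, so I'll try several overhang lengths if our heater runs differently. I also can't promise results on canned fish, since performance on badly degraded DNA is unknown.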